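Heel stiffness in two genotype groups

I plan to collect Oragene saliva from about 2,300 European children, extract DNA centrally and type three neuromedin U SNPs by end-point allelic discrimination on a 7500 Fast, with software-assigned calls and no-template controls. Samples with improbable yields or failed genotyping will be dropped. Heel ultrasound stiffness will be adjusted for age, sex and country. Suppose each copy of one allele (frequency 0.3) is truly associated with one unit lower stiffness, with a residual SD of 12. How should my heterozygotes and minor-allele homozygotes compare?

End-point allelic discrimination uses two allele-specific fluorescent probes to sort samples into three clusters. Oragene saliva normally supplies ample human DNA, and poor samples tend to become undetermined calls, which you drop. Miscalls could blur the groups, but at a rough rate of 1% or less, unrelated to stiffness, they would shrink a one-unit gap by only a few hundredths of a unit. That is negligible here.

Your minor-allele homozygotes should therefore average about one unit below the heterozygotes, and two below the major-allele homozygotes.

Under Hardy-Weinberg proportions, you will have about 966 heterozygotes and 207 minor-allele homozygotes before exclusions. The standard error of their difference is 12 × √(1/966 + 1/207), or about 0.9 units. The two distributions will overlap almost completely, that pairwise comparison will usually be nonsignificant, and sampling alone will reverse the order roughly one time in seven. An additive model using all three genotypes estimates the effect much better, at about −1 unit per allele with a standard error near 0.4.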